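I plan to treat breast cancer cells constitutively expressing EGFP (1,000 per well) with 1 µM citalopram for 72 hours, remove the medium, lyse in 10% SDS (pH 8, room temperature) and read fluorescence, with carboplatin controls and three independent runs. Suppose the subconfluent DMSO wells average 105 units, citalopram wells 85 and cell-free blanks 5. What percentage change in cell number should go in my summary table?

If this number turned out wrong despite good carboplatin controls, the likeliest culprit would be the conversion from fluorescence to cells. Carboplatin shows that the assay detects cell loss, but it cannot show that citalopram leaves EGFP per cell unchanged. To explain your whole result, citalopram would have to lower that amount by a fifth, through smaller cells or reduced expression. That is possible, but 1 µM is a modest dose, citalopram is not a general inhibitor of transcription or translation at that level, and constitutive EGFP is a stable protein. Dead cells should contribute little, since they leak EGFP or detach and leave with the medium. Your subconfluent controls also avoid a growth plateau that could hide a difference.

The lysis step deserves a thought too, because 10% SDS unfolds most proteins. However, mature EGFP's barrel is unusually resistant to SDS at pH 8 and room temperature, whereas heat or acid would make it vulnerable. Any modest loss shared by all wells cancels in the ratio, and controls reading 100 units above blank show that ample signal survives. Residual citalopram absorbs in the ultraviolet, so it should not interfere at EGFP wavelengths.

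Subtracting the blank gives 80 units for citalopram and 100 for DMSO, so enter a 20% reduction in cell number relative to DMSO at 72 hours, estimated by EGFP fluorescence. Calculate it within each run and give the mean and spread. The figure describes fewer cells than in the control, without distinguishing slower growth from cell death.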